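To learn what feeling detached does to people, psychologists induce the feeling in some volunteers and show others a nature video. But watching alone in dim light also produces detachment, possibly through passive immersion. The groups end up closer than they should be, and the induction looks weak.

Pharmacologists inject a poorly absorbed antibiotic into rats as a gut-sparing control for oral dosing. Yet repeated abdominal injections of vancomycin lower blood compounds linked to gut bacteria much as oral doses do, possibly because some drug arrives through bile. Subtraction can then understate the microbes' role.

In both cases, the control has already travelled part of the way towards the treatment.

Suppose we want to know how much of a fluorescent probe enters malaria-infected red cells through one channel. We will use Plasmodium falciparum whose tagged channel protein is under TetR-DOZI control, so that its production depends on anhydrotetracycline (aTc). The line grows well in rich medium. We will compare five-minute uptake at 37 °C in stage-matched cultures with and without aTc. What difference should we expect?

The reference here is itself heavily manipulated, and whatever two groups have both lost is invisible in the gap between them. The culture on aTc corresponds to the video audience and the injected rats. It may already transport poorly, probably because aTc doesn't fully restore production, although the tag could contribute. If so, expect a difference that understates the channel's share, or none at all.

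Unlike the video, this control can't simply be swapped, since it is needed to isolate the effect of withdrawal. Add the unmodified parent, with and without aTc, and measure initial uptake per cell in all four cultures. Compare each engineered arm with the matching parent before comparing them with each other. Healthy growth doesn't establish normal transport, and if both arms fall equally short, their agreement cannot show that normal channel levels are unnecessary.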